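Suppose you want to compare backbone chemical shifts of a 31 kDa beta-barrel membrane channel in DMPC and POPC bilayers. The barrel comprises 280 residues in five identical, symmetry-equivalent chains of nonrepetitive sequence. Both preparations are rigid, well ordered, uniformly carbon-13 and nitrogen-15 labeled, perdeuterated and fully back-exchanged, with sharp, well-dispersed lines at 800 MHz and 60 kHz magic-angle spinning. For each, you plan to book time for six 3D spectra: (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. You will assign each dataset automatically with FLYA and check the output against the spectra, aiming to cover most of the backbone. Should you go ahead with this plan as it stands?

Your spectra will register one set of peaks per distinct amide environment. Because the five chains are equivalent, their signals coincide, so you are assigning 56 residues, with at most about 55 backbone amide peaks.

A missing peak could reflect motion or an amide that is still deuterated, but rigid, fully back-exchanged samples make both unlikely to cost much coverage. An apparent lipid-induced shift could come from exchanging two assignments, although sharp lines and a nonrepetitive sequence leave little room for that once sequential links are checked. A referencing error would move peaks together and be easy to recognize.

The remaining question is whether carbon matching can pick out each residue's neighbor. With about 55 CA shifts spread over roughly 20 ppm, and assuming you can match within 0.2 ppm either way, each link has around one false candidate, or a few where shifts cluster. Requiring CO and CB to agree as well should remove nearly all of those. A single chain of 280 residues would offer five times as many competitors and far more overlapping amides, but here the extra mass consists of copies that add to the same peaks.

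Your six spectra supply exactly those three matches, with each carbon seen from its own amide and from the next. CA and CB also indicate residue type, which should place the linked stretches in such a short sequence. Local gaps at prolines or termini would still leave most of the backbone covered. Recording the full set in each lipid lets you identify the peaks that move most on their own evidence, and those are the ones you care about.

Go ahead as planned, with six spectra per preparation, FLYA and your check against the spectra.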